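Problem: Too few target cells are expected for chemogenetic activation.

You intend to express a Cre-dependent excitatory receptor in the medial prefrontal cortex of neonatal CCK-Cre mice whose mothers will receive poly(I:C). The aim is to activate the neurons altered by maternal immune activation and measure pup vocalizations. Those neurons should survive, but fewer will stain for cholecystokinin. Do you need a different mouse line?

The expected shortfall is in cholecystokinin, whereas the virus requires Cre. In this preparation, poly(I:C) increases the number of neurons that have Cre without detectable cholecystokinin. They are reachable with no reporter allele, so changing lines on the strength of the peptide stain could mean abandoning a sound experiment.

To check, take about three exposed and three control pups. Co-stain Cre protein with the peptide in one series of sections and with its transcript in another. Use the age planned for surgery, since access could fade if the Cre is a remnant of earlier gene activity. You want similar Cre totals in both groups and a greater marker-negative proportion after exposure.

Should Cre decline too, move surgery earlier or try permanent lineage labeling. Otherwise, pilot the receptor construct, including Cre-negative pups to measure leak. A fast vector given promptly is one workable choice. Count all expressing cells, and credit poly(I:C) only with the marker-negative surplus over controls. With steady Cre and a successful pilot, keep the CCK-Cre line and proceed to activation.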